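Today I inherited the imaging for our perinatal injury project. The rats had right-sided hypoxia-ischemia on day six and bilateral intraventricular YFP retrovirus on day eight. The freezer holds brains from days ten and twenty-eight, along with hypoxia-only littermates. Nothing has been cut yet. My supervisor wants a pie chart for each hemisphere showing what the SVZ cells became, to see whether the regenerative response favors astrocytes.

Two pies of equal size would imply equal totals, and I should expect the right side to have fewer YFP cells. The virus needed dividing cells on day eight, just after the injury depleted the progenitors that supply most of them. A growing handful of stem cells is unlikely to fill that hole.

I will cut the day-ten brains first and work out R, right count over left. There is too little evidence to borrow a value. Whatever I get, I will mount about 1/R times as much right-sided tissue from the older brains. The littermates will tell me whether the left is a fair reference.

Then I need a fresh R for day-twenty-eight white matter. A ratio that was low from the start points to fewer founders or very early death, while further decline suggests poorer survival or expansion.

Beside each pie I will plot counts, including unclassified cells. Astrocyte number changes by R × (right share / left share), so a tripled slice at R = 0.25 would actually mean a quarter fewer astrocytes. Selective death alone could do that.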